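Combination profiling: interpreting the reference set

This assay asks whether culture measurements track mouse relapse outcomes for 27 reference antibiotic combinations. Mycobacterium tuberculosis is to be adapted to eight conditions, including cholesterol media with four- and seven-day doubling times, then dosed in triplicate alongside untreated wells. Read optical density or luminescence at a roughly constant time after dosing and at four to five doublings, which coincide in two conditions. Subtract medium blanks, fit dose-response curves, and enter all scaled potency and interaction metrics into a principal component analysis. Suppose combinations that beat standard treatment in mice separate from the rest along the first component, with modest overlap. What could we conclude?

Let's start with what each number is compared against. A treated well is scaled to untreated wells in the same medium at the same time, after subtracting the blank. That removes background and signal scale, but growth rate doesn't fully cancel. In two weeks, for example, our cholesterol cultures would double either three and a half times or twice, so the same drug could look weaker in the slower one simply because its control has grown less.

Could that manufacture the separation? All 27 combinations face the same schedule within each condition, so a shared shift or stretch disappears when we centre and scale each metric. What remains is drug-specific, such as a slow-acting drug looking better at a later reading. To mislead us, that would have to line up with mouse outcome and dominate a component drawn from eight conditions. We also include readings at matched doublings, and the analysis never sees the mouse labels. Timing may change individual scores, but it is an unlikely source of a spurious split. Where the two readings coincide, we should enter them only once.

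Next we ask what else differs between the better and worse combinations. They probably share ingredients, so one strong drug recurring among the winners could account for much of the pattern. That would still be a real association, but it would limit how far we can extend it to new drugs. Colouring the plot by ingredient and number of drugs will show us this.

We can conclude that these culture measurements carry information about mouse relapse outcome in this reference set, with the modest overlap marking imperfect discrimination. The loadings suggest which conditions and metrics to pursue, and we have good grounds to build a classifier and test it on held-out combinations. We haven't yet shown predictive accuracy for new regimens, or that synergy itself drives the benefit.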